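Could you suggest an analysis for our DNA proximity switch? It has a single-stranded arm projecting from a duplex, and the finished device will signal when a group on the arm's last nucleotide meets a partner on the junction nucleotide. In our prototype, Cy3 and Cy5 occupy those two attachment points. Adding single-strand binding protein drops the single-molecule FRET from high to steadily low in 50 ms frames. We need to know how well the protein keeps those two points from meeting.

Go straight to counting high-FRET visits in individual traces from your present construct, because its dyes sit on exactly the two points whose meeting you care about.

A single placement becomes misleading when someone uses it to say that a bound arm never bends back. The tip may approach the duplex away from the acceptor, so that claim requires comparing acceptors several base pairs apart. Your question is only about arrival at the junction nucleotide. A visit elsewhere would not count as a meeting, and there is no reason to order more labeled strands.

Correct the intensities for background, leakage and detection efficiency, and cut each trace at the first bleaching step. Use the bare and bound distributions to set a threshold for close approach. Across a few hundred molecules, calculate the fraction of time above that threshold and the number of visits per minute, with and without protein. If visits vanish, report that the protein suppresses close approach between these points, noting that encounters much shorter than 50 ms could go undetected.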